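A fragment of the protein Alix touches its partner Gag in two places. Break one contact by mutation, and the pair still come out of a cell extract together. The damage shows only when Gag lacks the other site. Any test that merely asks whether something stays attached can miss the loss of one attachment.

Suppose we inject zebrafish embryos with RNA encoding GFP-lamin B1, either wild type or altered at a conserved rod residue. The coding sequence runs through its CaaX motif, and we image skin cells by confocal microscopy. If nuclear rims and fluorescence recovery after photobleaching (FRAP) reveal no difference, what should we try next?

Both measurements essentially ask whether lamin stays attached, and it has two attachments. Binding to other lamins is the contact under test. The farnesyl lipid on CaaX, lodged in membrane, is the one that survives. Abandoning the residue now could mean discarding a real assembly mutant.

A farnesyl anchor can conceal faulty assembly or import in FRAP as well as rim localization. This is known for a fly lamin mutant and needs checking in fish. Whereas the Alix test alters the partner, here alter the lamin itself, changing the CaaX cysteine to serine in wild type and mutant. Inject all four RNAs, match expression and cell type, and compare within each background. A defect seen only without farnesylation would suggest that the anchor was compensating.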